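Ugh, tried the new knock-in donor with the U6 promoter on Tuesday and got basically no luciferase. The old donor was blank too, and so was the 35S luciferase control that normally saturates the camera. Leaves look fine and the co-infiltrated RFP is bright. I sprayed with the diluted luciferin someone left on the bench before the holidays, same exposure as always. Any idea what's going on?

It's almost certainly the luciferin. It degrades in dilute solution at room temperature and in light, and your blank 35S control points to a shared detection problem. Bright RFP says the infiltration worked, so this run tells you nothing about either donor yet.

Make fresh 1 mM D-luciferin in water with 0.01% Triton X-100, from powder or a trusted frozen stock. Spray the underside of a 35S control leaf, leave it in the dark for 5 to 10 minutes, and image. If it lights up, respray the donor leaves straight away and image them separately so the control's glow doesn't swamp them. Expression is usually best two to four days after infiltration, but older leaves are still worth trying before you reinfiltrate.

If the control stays dark, infiltrate a little fresh luciferin directly to rule out poor uptake, then check the camera. An emission filter left in from RFP imaging or a closed aperture can cost you much of the signal even at the usual exposure. A leaf imaged immediately after bright light should show a faint chlorophyll afterglow, which is a handy camera test. If the camera passes, try a different luciferin lot and reinfiltrate with a freshly streaked control strain.

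For next time, keep single-use 100 mM aliquots of the potassium salt in the dark at −20 °C and dilute on the day.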